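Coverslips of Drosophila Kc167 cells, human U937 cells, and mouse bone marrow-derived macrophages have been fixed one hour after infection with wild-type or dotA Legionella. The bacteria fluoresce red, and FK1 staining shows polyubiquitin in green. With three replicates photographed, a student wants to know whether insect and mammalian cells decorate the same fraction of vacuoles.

Let cytosolic polyubiquitin contribute mean intensity B, with standard deviation s, and let the rim have mean intensity R. A ring is seen when its excess exceeds the surrounding fluctuations, suggesting the working measure:

contrast = (R − B) / s.

Ring counts therefore reflect both recruitment and background. With R fixed, raising B or s can erase a ring, however many replicates are counted.

It follows that detection needs testing in each host. Wild type supplies the positive control and translocation-defective dotA the negative. When they separate clearly, score intact cells. That is usual for these mouse macrophages and U937 cells, where around 55–80% of wild-type vacuoles are positive. Masking is disputed in U937 and unconfirmed in Kc167, so test it locally.

If background hides the positive control, B must be lowered by removing cytosol. Break all hosts gently in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors. Deposit postnuclear supernatants on coated coverslips by centrifugation, then fix and stain. Provided low-background scores hold and dotA remains negative, a closing gap points to masking.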